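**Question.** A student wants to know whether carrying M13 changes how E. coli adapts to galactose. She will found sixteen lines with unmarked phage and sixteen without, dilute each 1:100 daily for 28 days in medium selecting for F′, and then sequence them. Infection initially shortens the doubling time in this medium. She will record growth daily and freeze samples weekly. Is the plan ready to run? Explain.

**Model answer.** The two groups differ only by an element that must be inherited at every division, yet is neither part of the chromosome nor required by the medium. If such an element is passed on imperfectly, cells without it keep arising, and the contrast between groups can erode unseen.

For M13, the number of genomes per cell drops as infection becomes established, which probably lets phage-free daughters form. Host resistance may also contribute. Most serially diluted populations can lose the phage, even with a growth benefit and with the receptor plasmid under selection. Her infected lines might thus spend much of the month adapting just as the controls do, and she would wrongly dismiss an effect of carriage.

The plan therefore needs two changes. She should add about 1% uninfected ancestor at each transfer, which can preserve the phage. With cultures of similar density, this means 196 µl of medium, 2 µl of the evolving line and 2 µl of a hundredfold dilution of ancestor. The ancestor should be raised from frozen stock each time so that it doesn't evolve, and the controls need it too so that gene flow is equal.

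She must also measure persistence directly, since doubling times can stay short after the phage is gone. Every five transfers and on day 28, she should spot filtrate from all 32 lines on a susceptible overlay, following negatives with PCR for phage genes.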